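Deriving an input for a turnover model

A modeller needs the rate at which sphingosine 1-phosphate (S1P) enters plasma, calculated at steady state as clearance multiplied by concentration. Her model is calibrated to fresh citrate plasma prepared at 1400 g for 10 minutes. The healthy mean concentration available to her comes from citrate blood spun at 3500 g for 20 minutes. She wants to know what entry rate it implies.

Write measured S1P as C + P + R, representing circulating lipid, residual platelet content and release during spinning. Then moderate − hard = (P_moderate − P_hard) − (R_hard − R_moderate).

Considering platelets alone predicts a positive difference. However, when both spins remove them, the first bracket nearly vanishes, and extra release, possibly from compacted erythrocytes, makes the difference slightly negative. Only platelet counts justify that simplification, since removal varies by laboratory.

Support for the release term is mixed, so measure F = exp(mean(ln(moderate/hard))) in split fresh draws. The entry rate is then clearance × available mean × F.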